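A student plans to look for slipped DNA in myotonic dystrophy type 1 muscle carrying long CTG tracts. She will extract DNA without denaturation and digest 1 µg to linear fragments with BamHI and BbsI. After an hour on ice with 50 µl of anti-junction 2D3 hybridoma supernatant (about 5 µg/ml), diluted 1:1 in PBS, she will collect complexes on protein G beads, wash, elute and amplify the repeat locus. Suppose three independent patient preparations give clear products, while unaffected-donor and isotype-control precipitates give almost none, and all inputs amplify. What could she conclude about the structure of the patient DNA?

She could conclude that some patient DNA molecules carry junction structures at or near the expanded repeat, as expected for slipped-strand DNA with looped-out CTG or CAG repeats.

The antibody recognises DNA junctions, so recovery of the locus indicates that its restriction fragment contains one. The negative isotype control argues against long repeats simply sticking to antibody or beads. The unaffected donor shows that the normal-length locus is not appreciably captured, and the amplifying inputs show that those negatives are not due to missing template. Three independent preparations make a one-off result unlikely.

Could handling have created the structures? That would require the strands to separate and re-pair out of register. She avoids denaturation, digestion removes the supercoiling that could drive extrusion, and a GC-rich linear duplex is very unlikely to rearrange during an hour on ice. The junctions were therefore most likely already present in the muscle DNA.

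The assay does not give the size or number of slip-outs, or the fraction of molecules carrying them.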